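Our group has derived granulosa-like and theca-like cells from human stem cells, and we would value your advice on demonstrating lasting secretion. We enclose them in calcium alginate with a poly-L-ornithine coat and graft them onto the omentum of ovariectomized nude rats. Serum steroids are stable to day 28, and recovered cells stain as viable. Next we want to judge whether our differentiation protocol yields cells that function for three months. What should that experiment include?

Build it around weekly estradiol measurements through day 90, with the same cell batch in both calcium-gelled and strontium-gelled capsules. Otherwise you could reject good cells because of their packaging. With rat cells in coated calcium capsules, estradiol can taper from around day 40-60 even though progesterone is steady, FSH and LH remain down, and explants are unbroken, viable and scarcely fibrotic. Your day-28 data come too early to reveal that.

Begin with a small pilot to find a strontium chloride concentration that gives sound capsules, live cells and good secretion. Keep the coating, cell number and implant site identical between gels.

Alongside these two groups, house ovary-intact animals and ovariectomized animals carrying cell-free capsules. Prepare the cell-free capsules with each ion, since strontium has skeletal effects of its own.

Measure progesterone and gonadotropins with each estradiol sample, and resist thinning the schedule after day 60, when the groups are most likely to separate. Retrieve some capsules early and others late, and check for mineral with a stain such as von Kossa.

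At the end, work out R = (T90 − C90)/(T30 − C30) for each gel, where T is mean estradiol with cells and C is the mean without them on that day. Fully retained output puts R near one. Compare the groups' within-rat slopes beyond day 40 too.

If estradiol alone drops, question the gel before concluding that your cells have luteinized. Deposits and decline restricted to calcium would support that reading. If both groups drop or progesterone goes up, turn to cell death, oxygen shortage and luteinization.

Treat this as a test of your own system. Strontium's protection against deposits and decline rests on scant evidence from same-strain rat grafts, and gel stiffness might be the real cause. Findings with calcium are also inconsistent between labs for unknown reasons, with uncoated subcutaneous beads capable of twelve weeks of sustained output.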